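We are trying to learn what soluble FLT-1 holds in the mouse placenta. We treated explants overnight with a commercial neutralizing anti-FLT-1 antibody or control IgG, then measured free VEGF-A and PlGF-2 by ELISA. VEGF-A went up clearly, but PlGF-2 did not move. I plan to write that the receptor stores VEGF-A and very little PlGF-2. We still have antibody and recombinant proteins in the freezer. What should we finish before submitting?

First find out whether your antibody can release PlGF-2. Ignoring turnover, each rise is roughly the bound pool times the fraction displaced, and that fraction can differ even between ligands with overlapping sites.

Coat wells with FLT-1, block them, and preload each ligand separately at 2 ng/ml for two hours at room temperature. Loading must come first, or you will test only prevention of binding. Keeping ligand constant, incubate for six hours with no antibody, isotype IgG, or your antibody titrated around the explant dose. Wash, then detect retained ligand with biotinylated anti-ligand antibody and streptavidin-HRP. From unsaturated, background-subtracted signals, calculate displacement as 1 − (antibody signal / isotype signal).

Also confirm that antibody leaves each ELISA's standard curve unchanged and that excess receptor suppresses its signal.

If PlGF-2 comes off, its pool may be small or quickly cleared. If it stays, your result is inconclusive, so measure the complexes directly or knock down soluble FLT-1. Evidence for selective release is limited to one antibody on immobilized receptor, which is why your own combination needs testing.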